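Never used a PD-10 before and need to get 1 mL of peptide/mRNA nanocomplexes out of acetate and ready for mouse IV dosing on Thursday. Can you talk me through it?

Use the gravity method, and try a spare batch before Thursday, because cationic complexes can stick to the resin or aggregate during desalting. I'd exchange into sterile, RNase-free 10 mM HEPES with 5% glucose, pH 7.4, since PBS can aggregate them.

- Uncap the column, pour off the storage liquid and cut the tip. Run through 25 mL of buffer to remove the preservative. Flow stops by itself between additions.
- Load your 1 mL and let it sink in. Add 1.5 mL of buffer and discard everything collected so far.
- Elute with 3.5 mL, collecting 0.5 mL fractions in sterile low-binding tubes. Expect most complexes in the first four.
- Pool the richest fractions by A260, allowing for roughly twofold dilution.
- If the main population is well below 200 nm, pass the pool through a sterile 0.22 µm PVDF filter, since micron-sized aggregates can lodge in lung capillaries.
- Check the filtrate's pH and size (one DLS peak, PDI below about 0.3), then quantify mRNA by RiboGreen after heparin release, with matching heparin in the standards. Dose from this concentration.

Check your dose arithmetic first: giving 10 µg in 100 µL requires starting near 0.36 mg/mL, assuming twofold dilution, 70% column recovery and 80% filter recovery. If that's tight, a PD MidiTrap G-25 in spin mode takes 1 mL with little dilution. If column recovery is poor, dialyse in a 10 kDa cassette instead. Filter losses vary by formulation, so measure yours in the trial.

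On Thursday, work aseptically and dose within a holding time you tested in the trial. Don't inject anything cloudy or substantially larger than before.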